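A cell that loses one doubling a day falls to an eighth of its expected share in three days. That stays with me from my reading on stem cell screens. Strong differentiation genes act within a day, but slow their cells' growth, so late harvests lose the very hits being sought.

I also read about simulated digestion of drugs carried in oils. Aqueous drug can collapse just after enzyme is added, possibly through a temporary shortage of solubilising capacity, and then climb partway back. In both accounts, later events cover the tracks of an early one.

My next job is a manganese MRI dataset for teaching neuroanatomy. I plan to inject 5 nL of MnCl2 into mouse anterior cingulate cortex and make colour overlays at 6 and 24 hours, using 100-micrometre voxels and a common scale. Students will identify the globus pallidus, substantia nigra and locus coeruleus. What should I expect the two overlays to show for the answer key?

I have a one-off input followed by hours of redistribution, so I shouldn't assume that the second picture contains everything in the first. The injection matches gene induction or enzyme addition, and the next-day overlay matches the late sample. Manganese could cover 8 mm in under two hours at roughly 5 mm per hour, while the source is almost gone by 24. A key describing an advancing wave would get the brainstem backwards.

Which regions rise or fall is something I have to know from this pathway. I expect the distant locus coeruleus to enhance at six hours and fade by 24, probably for lack of fresh supply. The nearer pallidum and nigra should keep brightening, possibly via relays. I'll reference both overlays to a 30-minute scan, confirm that the source fades, and teach the locus coeruleus from the six-hour image and the other two from the 24-hour image.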